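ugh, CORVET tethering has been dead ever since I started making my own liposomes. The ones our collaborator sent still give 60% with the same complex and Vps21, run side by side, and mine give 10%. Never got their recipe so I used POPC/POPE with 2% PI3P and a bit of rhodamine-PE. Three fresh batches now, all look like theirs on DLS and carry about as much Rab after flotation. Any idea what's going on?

It's most likely your lipid recipe. CORVET needs plenty of PI3P and a loosely packed, mixed membrane as well as Vps21. POPC/POPE with 2% PI3P falls short on each count, and neither DLS nor Rab flotation would reveal that.

- Raise PI3P to about 10 mol% and change the background too, since either alone is unlikely to rescue it. Use dilinoleoyl (18:2) PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, plus 18% soy PI, 10% PI3P, 8% ergosterol, 1% diacylglycerol and 1% rhodamine-PE. Store the lipids under argon and use the liposomes within a few days.
- Keep the whole mix. Even 18:2 PC/PE with high PI3P can fail, and it isn't clear which other components matter. Dioleoyl versions are worth a try if they're on the shelf, but may only partly rescue.
- Your PI3P may not be getting in, which would affect all three batches. Check that it's long-chain rather than diC8, and dissolve it in chloroform/methanol with a little water. Flotation with a FYVE or PX probe will compare yours with theirs.

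Run your current mix, the full 18:2 mix and theirs side by side, each with a no-Rab control. Rescue by the new mix settles it. Email for the recipe today too, asking specifically for PI3P percentage, chain types and hydration buffer, and save what's left of their batch as your reference.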